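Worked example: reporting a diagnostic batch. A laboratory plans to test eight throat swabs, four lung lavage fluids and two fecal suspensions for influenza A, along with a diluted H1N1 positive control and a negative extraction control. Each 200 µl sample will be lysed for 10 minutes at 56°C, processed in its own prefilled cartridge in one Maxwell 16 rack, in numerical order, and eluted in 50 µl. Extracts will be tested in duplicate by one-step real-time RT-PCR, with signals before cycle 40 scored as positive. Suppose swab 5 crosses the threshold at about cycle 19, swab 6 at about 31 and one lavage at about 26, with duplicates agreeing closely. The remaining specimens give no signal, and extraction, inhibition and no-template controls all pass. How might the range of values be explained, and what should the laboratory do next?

The Maxwell 16 moves magnetic particles through the wells of each cartridge with a disposable plunger, without pipetting liquid across the rack. In the PCR, each extra cycle means roughly half as much starting RNA, so the lavage holds about 100-fold less than swab 5, and swab 6 about 4,000-fold less.

Could swab 6 have picked up its signal from its stronger neighbour? That would take the equivalent of roughly 50 nl of swab 5, a small splash, far more than a fine aerosol droplet carries. With separate reagents, plungers and elution tubes, such a transfer is unlikely, and the clean controls and negative swab 4 on the other side give no hint of it. Differences in stage of infection, sampling site and swabbing technique readily span this range, and cycle 31 is an ordinary positive, well inside the cutoff.

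The laboratory should report influenza A RNA as detected in swabs 5 and 6 and the one lavage, and as not detected in the other eleven specimens.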